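Seeing little light after a strong dose of peroxide, you might discard a working luciferase sensor of DNA damage. The polymer it detects is present, but peroxide suppresses the light, possibly through oxidation. A lower dose reveals the response.

Likewise, when importazole blocks nuclear import, a plasmid-encoded protein's loss from the nucleus can overstate the blockade. Its total amount falls too, perhaps because plasmid expression requires import. Each treatment disturbs the means of observation.

**Exercise**

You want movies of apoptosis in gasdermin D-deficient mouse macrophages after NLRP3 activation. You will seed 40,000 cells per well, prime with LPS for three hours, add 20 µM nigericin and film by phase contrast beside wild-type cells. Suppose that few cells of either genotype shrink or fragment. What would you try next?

**Solution**

Ask whether the stimulus could hide the response it provokes. Cell outline corresponds to the sensor's light or the nuclear protein, and nigericin to the interfering drug. It can swell these knockouts despite active apoptotic caspases, probably osmotically, so you might wrongly decide that apoptosis is absent.

Lowering the dose helps with peroxide, but is unvalidated here. Try 5 mM ATP, retaining nigericin wells as a check because reports are mixed. Include an NLRP3-inhibited ATP control, and don't count passing blebs as death. Film every few minutes with a caspase-3/7 reporter and 0.1 µg/mL propidium iodide. Since pyroptosis also activates the reporter, accept only shrinking, fragmenting cells that light up clearly before propidium iodide enters.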